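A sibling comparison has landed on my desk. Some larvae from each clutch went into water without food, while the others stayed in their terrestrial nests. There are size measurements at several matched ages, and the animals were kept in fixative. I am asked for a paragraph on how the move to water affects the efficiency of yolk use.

Reading extra size as better efficiency could mean mistaking a meal for yolk. Even clean-looking water can offer enough debris to fill guts and yield feces in two days, while nest siblings stay yolk-laden. I need to examine the bellies of both sets, noting yolk, foreign contents and feces individually, and confine efficiency claims to ages before ingestion. If the advantage comes only afterward, or the guts are unreadable, my paragraph must offer both feeding and yolk use as explanations. Evidence for such feeding is sparse, so I will look before assuming either.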